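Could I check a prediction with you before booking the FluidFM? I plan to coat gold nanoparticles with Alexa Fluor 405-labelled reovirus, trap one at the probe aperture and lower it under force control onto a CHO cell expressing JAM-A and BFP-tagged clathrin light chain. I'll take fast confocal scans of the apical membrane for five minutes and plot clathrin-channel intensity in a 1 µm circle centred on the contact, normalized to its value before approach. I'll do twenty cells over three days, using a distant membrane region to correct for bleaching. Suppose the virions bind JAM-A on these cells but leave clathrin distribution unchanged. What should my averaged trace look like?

I'd expect a step up as the particle arrives, followed by a plateau or slow decline, even though clathrin hasn't moved.

The reason is that Alexa Fluor 405 and BFP are both excited at 405 nm, and their blue emissions overlap substantially. Your baseline is taken before the particle is there, and then you put labelled virions in the middle of the measurement circle. Gold could quench dye very close to its surface, but reovirus is roughly 80 nm across, so much of the label should escape that. The step's size will depend on its brightness relative to BFP. The distant region won't correct it, and averaging twenty cells will preserve it.

Could pressing also recruit clathrin? Possibly, if you indent enough, but that should build over tens of seconds, and your scenario has clathrin unchanged. The dye signal appears immediately regardless.

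Before booking, I'd switch the virus to a far-red label such as Alexa Fluor 647, check bleed-through on BFP-negative cells and include virus-free particles at the same force. Then unchanged clathrin should give a trace near 1.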